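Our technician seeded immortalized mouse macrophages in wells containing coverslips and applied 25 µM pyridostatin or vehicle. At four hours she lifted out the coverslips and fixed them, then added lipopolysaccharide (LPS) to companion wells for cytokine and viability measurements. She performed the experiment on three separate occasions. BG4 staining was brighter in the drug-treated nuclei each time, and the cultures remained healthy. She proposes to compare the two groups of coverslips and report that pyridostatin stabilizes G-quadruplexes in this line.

Her comparison is sound. BG4 staining can mislead when macrophages encounter LPS before pyridostatin or at the same time, since the drug's signal may then disappear despite continued cytokine suppression. Here the coverslips were already fixed when LPS was added to the other wells. The imaged cells experienced only drug or vehicle, and she can finish the analysis in the ordinary way.

1. She should confirm that the paired coverslips from each occasion were stained together and photographed at the same settings, without saturated pixels.
2. She should define nuclei from the DNA counterstain, applying the same rules to both groups for excluding overlapping or incomplete nuclei.
3. She should subtract background consistently, measure BG4 intensity within each nucleus, and average those values for each treatment on each occasion.
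4. She should divide the pyridostatin average by the vehicle average from the same occasion. This gives three ratios, one for each biological replicate. Individual nuclei do not count as independent experiments.
5. She should plot all three ratios with their mean. If they lie consistently above one, as the images suggest, they support her conclusion.

No additional staining arm is needed for this claim. The coverslips share their cell line, dose and pretreatment time with the cytokine wells, and her viability measurements already cover the drug in the presence of LPS.

The report can state that four hours of pyridostatin increased nuclear BG4 signal in unstimulated macrophages, consistent with G-quadruplex stabilization. The legend should give the time of fixation so that readers know which state of the cells was examined. The images describe the cells just before stimulation, so they do not establish what happened to the structures afterward or whether those structures caused any change in cytokines. With that wording, the figure can go ahead.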